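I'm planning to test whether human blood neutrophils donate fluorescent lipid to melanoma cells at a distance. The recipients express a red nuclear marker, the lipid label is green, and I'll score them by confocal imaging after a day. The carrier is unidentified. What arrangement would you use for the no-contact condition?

Mistaking stray neutrophils for recipients is the usual fear, but your red nuclei settle that.

What concerns me is that separating cells usually means adding a barrier, and any material it stops will seem not to exist. Protein analysts see something similar when gently digested clumps yield fewer identifications, possibly because the enzyme cannot get inside. For you, a standard 0.4 µm insert might stop large vesicles or droplets, falsely implying that contact is required.

The explanation is unproven, but such inserts can miss transfer that conditioned medium detects, so run the two together. Collect dye-free medium after 24 hours on labelled, washed donors. Spin for five minutes at 300 × g, save the floating lipid with it, check that it is cell-free, and apply it fresh and unfiltered. If that labels the melanoma cells while inserts don't, you have contact-independent transfer and a reason to look for large particles.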